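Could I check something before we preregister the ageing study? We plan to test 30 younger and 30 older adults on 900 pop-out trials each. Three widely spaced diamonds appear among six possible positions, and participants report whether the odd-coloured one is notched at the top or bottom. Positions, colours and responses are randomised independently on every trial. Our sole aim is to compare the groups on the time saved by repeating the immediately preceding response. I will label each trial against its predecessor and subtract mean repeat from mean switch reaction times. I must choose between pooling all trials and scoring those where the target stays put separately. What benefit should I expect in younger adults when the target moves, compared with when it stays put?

The tempting expectation is that repeating a response saves the same time wherever the target appears. However, a response tends to become linked to the location of its target. A target in the same place retrieves that response, helping repeats and hindering switches, whereas a change of place can favour a change of response.

Independent randomisation removes useful expectancies and balances colour repetition across conditions, but it does not prevent this automatic retrieval. Nor does wide spacing, which makes the locations more distinct.

With six positions, the target stays put on about 900/6 = 150 trials and moves on the other 750. Assuming a 40 ms benefit when it stays and a 10 ms cost when it moves, the pooled benefit is (40 − 5 × 10)/6, or about −2 ms. With no cost on moving, it is still only 40/6, or about 7 ms. These values are illustrative, but the sixfold dilution holds whatever the true benefit. A pooled age difference could therefore reflect either a changed benefit or a changed cost, and increases in both could cancel.

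Separate scoring might instead fail for lack of trials. With about 75 repeats and 75 switches at the same location, and an assumed trial standard deviation of 150 ms, each person's score has a standard error of 150 × √(2/75), or about 24 ms. That contributes 24 × √(2/30), or about 6 ms, to the uncertainty of the group difference, before individual variation. Moderate age differences should be detectable, although small ones may be missed.

Preregister separate scores, with the stay-put benefit as the primary age comparison. Younger adults should save some tens of milliseconds when the target stays, and show little or no benefit, quite possibly a small cost, when it moves. Confidence is high in that ordering, but only moderate in an actual reversal.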